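Mass spectrometry is used to measure small molecules in plasma. Sodium travels with them and probably suppresses their conversion into detectable ions. Removing most of it can strengthen even some signals that come from sodium-bound amino acids.

PCR is used to find sheep carrying a respiratory bacterium. Nasal extracts can inhibit it so strongly, possibly through background DNA, that tenfold dilution uncovers more carriers. Both measurements depend on what accompanies the target.

Exercise.

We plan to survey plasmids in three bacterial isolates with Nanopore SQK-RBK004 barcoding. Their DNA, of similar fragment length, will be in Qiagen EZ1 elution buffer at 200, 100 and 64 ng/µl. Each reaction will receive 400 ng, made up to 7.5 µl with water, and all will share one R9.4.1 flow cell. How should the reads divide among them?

Solution. Equal masses conceal unequal volumes, so anything interfering in the liquid is dosed unequally. Like the sodium or the swab background, buffer comes along uninvited, here at 2, 4 and 6.25 µl. The last two barcodes may fall short of their thirds, and scarce plasmids could be missed.

More than 2 µl of EZ1 eluate reportedly inhibits this library preparation, perhaps owing to sodium azide. The size of the loss is unknown. Give every reaction 2 µl and 5.5 µl of water, supplying 400, 200 and 128 ng. About 125 ng can close a chromosome, so skip cleanup, but check each barcode's coverage before calling a plasmid absent.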